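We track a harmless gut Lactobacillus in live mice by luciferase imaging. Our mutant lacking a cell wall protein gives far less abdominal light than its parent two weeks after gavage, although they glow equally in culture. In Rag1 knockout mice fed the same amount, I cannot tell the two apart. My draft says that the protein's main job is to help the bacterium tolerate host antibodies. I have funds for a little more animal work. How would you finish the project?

That claim needs testing with smaller inocula. A generous feed may let a weak colonizer fill the available space in Rag1 mice, and the camera would then record equal signals. Feeding tenfold less can sometimes uncover a large defect. Support for this comes from limited work in another organism, and the space explanation is unproven, so check it directly.

1. Image both strains in Rag1 mice given your present amount, one tenth of it, and one hundredth.
2. Look for separation where the parent consistently colonizes and shines well above background.
3. Repeat that condition in new groups of roughly ten, including a complemented strain.
4. Feed normal mice the same amounts, and test at each whether the difference in mean log10 signal depends on the host.
5. Image normal mice during the first three days, and measure specific antibodies later.

If separation appears in Rag1 mice, the protein does something beyond countering antibodies. Argue for adaptive immune evasion only if equality survives near the parent's colonization threshold and the normal-mouse deficit arrives with adaptive responses. Show every amount tested.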